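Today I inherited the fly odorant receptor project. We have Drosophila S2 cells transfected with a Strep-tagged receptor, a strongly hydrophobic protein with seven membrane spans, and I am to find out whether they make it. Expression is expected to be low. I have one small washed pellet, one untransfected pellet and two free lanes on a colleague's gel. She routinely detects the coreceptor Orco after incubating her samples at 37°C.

One lane must go to the untransfected control, so I get only one preparation temperature. I am choosing room temperature. Copying her protocol is tempting, but even 37°C can turn a weak band from a very hydrophobic protein into an empty lane, presumably by aggregation. Orco surviving that treatment does not mean my receptor will.

Both pellets get DNase I first so that I can pipette them unheated. Then I will mix in an equal volume of room-temperature 2× Laemmli, making 2% SDS and 5% β-mercaptoethanol, and leave the tubes in a rack for about 45 minutes. After loading equally, I will use a long exposure to look for a band unique to the transfected cells, allowing for it running 20–25% below prediction.

There is too little evidence to say that room temperature always wins. When I have more cells, I will split a lysate before warming and compare it with 37°C directly. If today's lane is empty, I will try immunofluorescence next.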